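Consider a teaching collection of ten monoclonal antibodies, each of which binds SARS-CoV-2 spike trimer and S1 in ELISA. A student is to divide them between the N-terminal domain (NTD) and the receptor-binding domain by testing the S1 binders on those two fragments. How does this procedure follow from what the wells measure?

Signal requires an epitope that is both present and available. A blank can therefore mean that either condition failed, whereas specific binding establishes both. It follows that working downward risks losing antibodies when a negative subunit ends the search. That happens with antibodies that bind NTD yet miss S1, so far on narrow evidence. Here all ten bind S1, so the first step excludes none. Proceed as planned: test both domains at equal molarity, and confirm each assignment through the usual knockouts and competition on the trimer.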